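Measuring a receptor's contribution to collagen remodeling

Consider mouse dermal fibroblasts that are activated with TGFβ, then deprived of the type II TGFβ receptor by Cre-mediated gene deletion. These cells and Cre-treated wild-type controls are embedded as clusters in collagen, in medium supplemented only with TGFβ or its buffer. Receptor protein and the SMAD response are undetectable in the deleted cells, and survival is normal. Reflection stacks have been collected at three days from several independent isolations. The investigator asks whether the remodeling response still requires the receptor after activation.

Compare the TGFβ-induced increase in remodeling between the two genotypes, measuring each against its own unstimulated baseline. This separates the response to the ligand from any difference in basal activity.

A further precaution is needed when the receptor is blocked with a kinase inhibitor. At high concentrations, a compound such as LY2109761 can stimulate remodeling through MEK–ERK even though SMAD is silent and the cells are viable. Residual activity then cannot be interpreted without a dose series and drug-only gels. Here the receptor was deleted and the medium contains no inhibitor, so the standard comparison is sufficient.

Begin by coding the images so that the analyst does not know the genotype. Select cluster pairs of similar size and separation, imaged with identical settings. Measure mean reflection intensity through the stack in a fixed region between the clusters that contains no cells, and average the gels for each condition within an isolation.

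Next, subtract the buffer signal from the TGFβ signal for each genotype. Call this increase W for the wild-type cells and K for the deleted cells. Verify that W is well above the scatter among replicate gels, since a small denominator makes the ratio unstable. The fraction of the response lost on deletion is 1 − K/W.

Finally, calculate this fraction for each independent experiment and report its mean and confidence interval, together with the four underlying signals and the evidence of receptor loss.

A fraction near one means that previously activated cells still need the receptor to increase remodeling in response to TGFβ. Whatever basal remodeling the deleted cells retain can be described as proceeding without that receptor under these culture conditions.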